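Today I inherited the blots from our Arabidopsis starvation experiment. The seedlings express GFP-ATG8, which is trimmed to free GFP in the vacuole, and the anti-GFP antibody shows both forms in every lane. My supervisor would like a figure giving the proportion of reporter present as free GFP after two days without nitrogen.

I first need to know whether this antibody counts both forms equally. Sharing an epitope does not ensure that, although I have no evidence yet of bias for this pair. I will stain and blot matched dilutions of purified fusion and its GFP fragment, keeping signals linear. Coomassie intensity over calculated mass approximates moles, and blot signal over moles gives each form's response. After checking those responses in denatured seedling extract, I will divide each experimental band by its own response before taking proportions. If the responses match within error, raw proportions will do.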